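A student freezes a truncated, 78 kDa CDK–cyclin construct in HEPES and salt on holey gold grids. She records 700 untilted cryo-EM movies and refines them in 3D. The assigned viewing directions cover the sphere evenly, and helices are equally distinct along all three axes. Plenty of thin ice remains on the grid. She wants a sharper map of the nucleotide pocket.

**When would a complex like this need its sample changed before a long collection?**

It would need changing if most particles faced the same way, as small CDK–cyclins can, probably through contact with the air–water interface. The missing views would streak the map however many movies were taken. That is when a lysine-rich peptide additive is worth testing.

**Which observation settles the matter here?**

Her own 3D refinement shows even coverage, with equally clear density in every direction. This construct already supplies the necessary views in plain buffer. An additive would have nothing to correct, and it could introduce density that she would then have to explain.

**What should she do next?**

She should collect from the same grid without tilting, since additional particles will strengthen the signal in all directions. Suitable settings are 300 kV, pixels of about 0.5 Å, 70 electrons/Å² and 0.8–1.8 µm underfocus. She should allow for tens of thousands of movies, because small particles give weak signal, and process them as usual.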